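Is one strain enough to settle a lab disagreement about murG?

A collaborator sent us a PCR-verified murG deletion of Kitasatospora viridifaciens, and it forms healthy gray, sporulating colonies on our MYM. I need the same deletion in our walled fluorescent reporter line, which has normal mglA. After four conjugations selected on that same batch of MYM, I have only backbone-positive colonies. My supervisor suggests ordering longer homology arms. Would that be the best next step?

Try a different selection medium before rebuilding anything. Your collaborator's strain shows that MYM supports an established murG mutant. It does not show that a new one can be recovered there, and for this gene recovery on MYM can fail even with MglA available.

Repeat the conjugation, selecting on LPMA, the L-phase agar containing 20% sucrose. Incubate at 30°C, add your selective antibiotic and nalidixic acid after about 20 hours, and keep the plates for up to two weeks. Above all, remain on LPMA while restreaking and looking for loss of the backbone, since that crossover removes murG. Resistant colonies may retain the gene on some chromosomes, so confirm its absence with sensitive PCR.

Only then return to MYM, and do so promptly, because extended sucrose exposure can favor cells that proliferate without walls. Check several independent isolates for hyphae after a week.

The support for this is qualitative, and suppressor mutations have not been excluded. Selecting on both media, with a dispensable deletion as a control, will help separate medium problems from delivery problems.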